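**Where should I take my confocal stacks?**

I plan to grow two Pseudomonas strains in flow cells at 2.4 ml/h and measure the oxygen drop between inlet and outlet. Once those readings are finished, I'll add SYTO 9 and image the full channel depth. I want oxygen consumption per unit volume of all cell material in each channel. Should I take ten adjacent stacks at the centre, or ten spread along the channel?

**Best answer**

Many would worry that the dye affects respiration, but it goes in after your oxygen readings.

A subtler issue is that images lump a structure together with whatever lies beside it. At your flow rate, unattached cells may remain among attached ones. In a biofilm comparison, they can disguise a severe adhesion defect as a mild one, which is why people flush first.

But that misleads only when the number is supposed to mean attached cells, and yours means all cell material. Loose cells may well be there, and they belong in your denominator. Removing them would discard cells that contributed to the oxygen drop.

Spread the ten stacks along the channel, since density can change downstream. Stain and image at the growth flow rate, without flushing, and scale the mean cell volume per area to the whole channel.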